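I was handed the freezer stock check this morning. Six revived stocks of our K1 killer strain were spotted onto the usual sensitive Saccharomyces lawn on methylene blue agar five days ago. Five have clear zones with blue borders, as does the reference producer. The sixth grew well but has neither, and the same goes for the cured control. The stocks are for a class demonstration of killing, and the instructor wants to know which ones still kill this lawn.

Does the sixth stock need anything more before I score it? It would if I were claiming that the lawn makes no response to it. Lawn cells can survive near a producer and become elongated, forming a late white halo that zones and dye do not reveal. A claim that broad would call for longer incubation and microscopy against the cured strain.

But the instructor is asking which stocks kill, and clearing with blue staining addresses that directly. A change in shape next week would not make a stock useful for this demonstration. The reference producer shows that the lawn and medium are working, and the cured control shows that an ordinary spot of yeast does not create a zone. The normal day-five reading is enough.

I will measure the zones, photograph the plates and list five stocks as "killing detected." The sixth goes down as "no killing detected on this lawn at day five." Then I can pass the five working stocks to the instructor and discard the plates.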